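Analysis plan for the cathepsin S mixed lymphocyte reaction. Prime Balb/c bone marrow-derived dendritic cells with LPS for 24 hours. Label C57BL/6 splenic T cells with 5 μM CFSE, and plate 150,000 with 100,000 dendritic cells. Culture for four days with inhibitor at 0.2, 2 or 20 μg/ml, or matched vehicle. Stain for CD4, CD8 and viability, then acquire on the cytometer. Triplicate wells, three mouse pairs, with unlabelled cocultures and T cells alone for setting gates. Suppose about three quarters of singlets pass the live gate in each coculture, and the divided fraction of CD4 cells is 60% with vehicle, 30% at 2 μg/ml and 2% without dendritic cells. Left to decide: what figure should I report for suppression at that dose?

I'll start with what the cytometer measures, which is the share of surviving CD4 cells with diluted CFSE. Anything that kills responders, or puts unlabelled cells into that gate, could shift it.

My first thought is toxicity, since four days with an inhibitor could reduce division just by killing cells. If that explained a halving, I'd expect a clearly lower live fraction in treated wells. Instead, about three quarters of singlets are live in every coculture, and division is scored among live cells. Some dead cells disintegrate and escape counting, but extensive killing that leaves viability unchanged is unlikely, so I wouldn't discount the result for it.

Could the unlabelled dendritic cells pass as divided T cells? They are numerous, but bone marrow-derived dendritic cells are largely CD4-negative, and singlet and CD4 gating should remove nearly all of them. The unlabelled cocultures also show where autofluorescence lies. T cells alone give just 2%, so spontaneous division or dye loss contributes little. With an ineffective drug, I'd expect treated wells to stay near 60%.

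I also need to name the quantity carefully. Each dividing precursor leaves several descendants, so the divided fraction at harvest isn't the fraction of starting cells that responded. That affects the label on the number, but it remains a valid comparison between wells.

Subtracting background, I get (60 − 30)/(60 − 2), or 52%, compared with 50% uncorrected. I'd report about 52% suppression of the background-corrected divided CD4 fraction at 2 μg/ml, with no evident loss of viability, and give the raw 60%, 30% and 2% alongside it. I'd calculate it for each mouse pair against its own vehicle, then show the mean and spread. This measures suppression of the allogeneic proliferative response, without by itself showing which cell or step the inhibitor acts on.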